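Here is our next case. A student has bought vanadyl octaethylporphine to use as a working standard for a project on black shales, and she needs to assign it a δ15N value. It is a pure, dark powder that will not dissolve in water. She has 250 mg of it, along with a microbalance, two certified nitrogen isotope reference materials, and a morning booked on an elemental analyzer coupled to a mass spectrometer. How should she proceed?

Most people would weigh the powder into tin capsules and burn it, and that is just what she should do.

Remember when this compound gives trouble. With only tens of nanomoles of nitrogen, we digest it to nitrate in aqueous persulfate, and a weakly basic recipe can give poor recovery, probably because it runs short of hydroxide. There we would choose 0.05 M persulfate in 0.5 M sodium hydroxide, which converts the pure standard almost entirely without ultraviolet pretreatment.

But she has a quarter of a gram and a combustion instrument. The compound is about nine percent nitrogen, so one milligram supplies roughly 90 micrograms, a comfortable amount for routine analysis. The oxidation happens in a hot furnace with oxygen, and there is no digestion solution whose alkalinity could matter.

She should weigh several portions of about a milligram, match the nitrogen amounts in her reference materials, and include empty capsules as blanks. Then she checks the measured nitrogen content for complete combustion, normalizes to the two references, and reports the mean with its uncertainty.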